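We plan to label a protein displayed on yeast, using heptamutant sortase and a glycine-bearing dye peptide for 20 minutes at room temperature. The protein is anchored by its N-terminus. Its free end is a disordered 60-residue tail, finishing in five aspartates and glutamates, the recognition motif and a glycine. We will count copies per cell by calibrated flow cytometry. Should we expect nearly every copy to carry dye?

Obstruction by the cell wall is the usual fear, but such a long, loose tail should give the enzyme room. I would look instead at what borders the recognition site. An enzyme meets its target together with the adjoining residues, and these can slow it even when access is easy.

Your site is bordered by five acidic residues. If they hold up the reaction, many copies will still be dark at 20 minutes, and you will underestimate display.

In soluble proteins, an acidic run directly before the sortase motif can leave ligation unfinished after four hours, despite a disordered tail. Possibly it hinders the motif's leucine from entering the enzyme's pocket. I suspect the same on yeast, though that needs checking.

For so short an incubation, insert a ten-residue glycine-serine spacer before the motif, keeping the glycine after it. In solution, with a large excess of triglycine, this allows complete conversion within 30 minutes, whereas with a single glycine you should allow four hours to pass 90%. Then label cells at your intended dye concentration, sampling at 20 minutes and at every half hour up to four hours. Compare the old and new constructs, allowing for expression with an antibody stain, and count copies only once labelling has levelled off.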